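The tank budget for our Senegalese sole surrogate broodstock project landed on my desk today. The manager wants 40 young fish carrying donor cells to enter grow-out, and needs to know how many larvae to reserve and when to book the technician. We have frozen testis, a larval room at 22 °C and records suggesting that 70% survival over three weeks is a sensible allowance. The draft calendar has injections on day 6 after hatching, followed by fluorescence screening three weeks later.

Sole larvae incorporate transplanted germ cells best when they are just entering metamorphosis, so my budget depends first on the injection date. I can expect about one positive in four at that stage. Day 6 sounds attractive because immunity is immature, but it would probably yield fewer than half as many. Waiting until the fish settle would be similarly costly.

I will therefore move the booking to day 10 and ask for some flexibility. We will inspect the larvae daily and take those near 5.2 mm that are starting to transform, including any whose eye has begun to move.

The number to inject is positives wanted / (survival × 0.27). For us, that is 40 / (0.70 × 0.27), or about 212. I will budget for 280, plus uninjected siblings to track background deaths and autofluorescence.

The planning rate rests on limited evidence, so I will revise it after screening our first batch. I must also tell the manager that 40 fluorescent fish are only candidates until they produce donor gametes.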